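Fluorescent RNA probes are meant to reveal which cells express a gene. In whole flatworms, they label deep cells poorly. A clearing solution makes the staining brighter and more even, possibly by removing lipids and loosening fixed tissue.

Inhibitor assays can mislead too. A greasy compound that reaches a transporter through the membrane can look much weaker in short, saturated lipids than in a native-like mixture, perhaps because less of it gets into that bilayer.

Both readings may reflect access as much as the target itself.

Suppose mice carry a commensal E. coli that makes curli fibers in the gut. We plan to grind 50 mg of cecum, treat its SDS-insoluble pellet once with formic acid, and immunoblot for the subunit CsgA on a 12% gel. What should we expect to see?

This reagent must also cross surrounding material, so the response may understate what is there.

| Agent | Target | Possible obstacle |
|---|---|---|
| Probe | RNA | Fixed tissue |
| Inhibitor | Transporter | Bilayer |
| Formic acid | Curli | Gut debris |

Suspect a faint or missing band, easily mistaken for absent curli. Salmonella curli in gut tissue can remain in the well after one treatment, whereas three release monomer and dimer. E. coli is untested, so compare zero, one and three rounds on equal aliquots. A round is 500 µL of fresh 90% formic acid, 1 hour at −80°C and 24 hours of lyophilization. Include the wells in the blot: if one round is insufficient, three should shift signal from the well into the bands.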